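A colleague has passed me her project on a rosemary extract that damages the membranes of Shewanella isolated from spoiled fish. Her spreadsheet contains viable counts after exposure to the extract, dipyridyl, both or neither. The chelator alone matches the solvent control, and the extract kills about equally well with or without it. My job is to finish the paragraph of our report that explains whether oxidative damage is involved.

Dipyridyl that does no harm alone can amplify a membrane-active agent's radical signal, DNA damage and lethality. Her unchanged counts therefore leave the question open. Evidence across compounds is mixed, and I cannot assume this happens in Shewanella without checking.

I will repeat her four conditions, adding hydroxyphenyl fluorescein cytometry and dye-free controls. Only if co-treatment brings the signal down to baseline will continued killing suggest that radicals are dispensable. I will cross-check killing and signal with and without oxygen, omitting chelator and supplying fumarate in both arms to support anaerobic respiration.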